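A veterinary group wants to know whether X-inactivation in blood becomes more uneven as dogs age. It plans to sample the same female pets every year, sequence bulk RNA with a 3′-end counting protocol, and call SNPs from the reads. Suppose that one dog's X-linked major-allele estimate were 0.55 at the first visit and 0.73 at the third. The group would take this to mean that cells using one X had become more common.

**1. What else must the group know before drawing that conclusion?**

It must know whether the autosomes are balanced in both libraries. A small fraction of public bulk RNA-seq samples, including canine ones, show imbalance on autosomes together with the X. X-inactivation cannot do that, so their X estimates cannot be read as proportions of cells. This is grounds for checking newly made 3′ libraries too, where one affected visit could pass for a change with age.

**2. How should each library be analyzed?**

After correcting mapping bias, keep SNPs with ten reads per allele, choosing the deepest in each gene. Exclude pseudoautosomal sites and those with a mean reference fraction outside 0.40–0.60 across samples. Replace each reference fraction r with x = max(r, 1 − r). Provided ten SNPs remain, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, restricting μ to 0.5–1.

Locate escape regions as X-linked megabase bins with mean x below about 0.65 in libraries whose initial μ is at least 0.70, lowering both numbers to 0.60 if skew is uncommon. Refit without those bins.

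Most importantly, repeat the calling, SNP filtering and fitting at unchanged thresholds on the two autosomes most like the X in size. Do this for every visit, and reject a library when either reaches 0.60. That cutoff is usable but not necessarily the best, so if most libraries fail, inspect depth, variant calls and the cutoff first.

**3. Suppose the first visit's autosomes gave 0.53 and 0.54, and the third visit's gave 0.54 and 0.71. What follows?**

The first library passes, although its X value of 0.55 is hard to tell from balance. The third fails, because one imbalanced autosome is enough. Strong imbalance on just one of the two does occur in public dog data, which is a good reason to fit both. The failure does not reveal a cause. The group should set the third library aside and claim no age-related change from this pair.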